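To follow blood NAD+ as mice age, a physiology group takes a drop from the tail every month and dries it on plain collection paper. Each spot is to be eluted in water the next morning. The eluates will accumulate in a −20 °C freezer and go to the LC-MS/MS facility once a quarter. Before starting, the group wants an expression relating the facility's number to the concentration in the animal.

Begin with the circulating concentration, T. The paper preserves a fraction p, extraction delivers an uncorrected fraction e, and freezer storage multiplies the amount by g. Each stage acts on the output of the last, so

reading ≈ T × p × e × g.

Treating the reading as a minimum assumes that no factor exceeds one. But water probably releases working enzymes that form NAD+ from related metabolites, and g can reach two or more despite freezing. If p × e were 0.6, a recent sample with g = 1 would read 0.6T, while an older one with g = 2.5 would read 1.5T. Storage alone could mimic a decline with age.

Because g varies too much to correct afterwards, hold it near one. Use refrigerated guanidinium-coated cards, elute promptly in water with labelled internal standard, and mix each 50 µL with 100 µL of acetonitrile before freezing.

These magnitudes come from sparse human data. For mice, check cards and extracts separately over the planned delays, requiring 100 × stored / initial to be 85–115%, and confirm agreement with immediately extracted blood.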